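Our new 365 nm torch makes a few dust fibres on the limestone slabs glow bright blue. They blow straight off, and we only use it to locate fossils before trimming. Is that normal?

Yes, that's completely normal. The fibres are almost certainly lint from clothing, paper or tissues, which carry optical brighteners from laundry detergent or manufacture. These absorb strongly at 365 nm and glow bright blue. Since they blow straight off, they won't affect the fossils or your trimming, so carry on as you are.

If they get distracting, use a rubber puffer, as wiping with a cloth or paper towel usually adds more. It also helps to pencil your trim line while the torch is on, leaving a generous margin, because faint appendages can extend beyond what you see in daylight.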